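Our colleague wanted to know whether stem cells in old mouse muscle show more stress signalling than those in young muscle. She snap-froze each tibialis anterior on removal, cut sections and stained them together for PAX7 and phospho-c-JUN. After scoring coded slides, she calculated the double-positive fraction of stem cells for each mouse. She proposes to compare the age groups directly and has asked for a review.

Muscle stem cells activate p38 and JNK while living tissue is being digested, so phospho-c-JUN in freshly sorted cells can reflect the isolation itself. That response is why cells intended for grafting need a brief digestion with both kinases blocked.

Her muscles were frozen intact on removal and never dissociated, so digestion cannot have produced the signal. She needs no inhibitors or repeat preparation. She should proceed with her comparison, counting each mouse as one replicate, and report the difference between ages with a confidence interval.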